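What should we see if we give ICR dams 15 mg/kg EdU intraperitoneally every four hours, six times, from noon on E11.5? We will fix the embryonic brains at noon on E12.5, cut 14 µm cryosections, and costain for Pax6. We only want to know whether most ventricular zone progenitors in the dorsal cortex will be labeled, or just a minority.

This is the sort of dense dosing that can achieve coverage at the expense of the cohort. Given on this particular day, it leaves almost no pups alive after delivery and nursing, for unknown reasons. People who need adults therefore drop to four injections, six hours apart.

Your litters might well be headed for the same fate, but stillbirth and abandonment can only remove animals from a sample taken at or after birth. Yours will be fixed about a week before then.

Expect most progenitors to be labeled. At this age they cycle in well under a day, and pulses four hours apart should catch the great majority in S phase. Keep all six injections, assess tissue condition as you would for any EdU experiment, and report the percentage of Pax6-positive nuclei that contain EdU.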